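**Interpreting weak discrimination**

Regression across successive movements is meant to reveal how strongly a person corrects errors. Fitted to a whole session, it gives too low a rate, because the opening trials reflect learning an unfamiliar task. The stable stretch must be analysed separately.

A shape score for fungal pellets can likewise understate recovery from stunted growth. Improving roundness is offset by increasing raggedness, and the change emerges when each is plotted alone. Both summaries bury an effect by combining it with something that behaves otherwise.

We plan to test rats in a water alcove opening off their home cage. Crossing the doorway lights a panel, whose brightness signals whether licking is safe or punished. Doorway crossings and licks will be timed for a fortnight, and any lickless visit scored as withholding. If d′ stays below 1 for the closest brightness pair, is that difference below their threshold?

This score may also blend two activities, with passing inspections obscuring drinking decisions as learning trials obscure correction. Unlike raggedness, they would only dilute the signal. In mouse tone tasks, very brief visits are probably often not drinking attempts, and counting them raises false alarms and thresholds. For rats this is only a suspicion, but it could make a distinguishable pair seem too difficult. Check before concluding.

1. Plot safe-visit durations, with and without licks. If there is no distinct brief, lickless peak, keep all visits.
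2. Otherwise, set a cutoff covering that peak, using the rats' own data.
3. Exclude shorter visits under both brightnesses. This should mainly reduce false alarms, without hits collapsing.
4. Report d′ before and after exclusion, since leaving promptly can itself be avoidance.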